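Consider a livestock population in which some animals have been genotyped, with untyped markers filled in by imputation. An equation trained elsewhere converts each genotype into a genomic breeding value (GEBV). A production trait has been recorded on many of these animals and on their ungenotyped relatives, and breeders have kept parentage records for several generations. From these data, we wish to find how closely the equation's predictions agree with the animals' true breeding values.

Write the phenotype as y = fixed effects + a + e, where a is the direct additive effect. An error-free sum of marker effects, g, is also additive, so a and g have joint covariance G ⊗ A, with A the pedigree relationship matrix. The accuracy we seek is

r = cov(a,g)/√[var(a) × var(g)].

Real scores contain genotyping and imputation errors, and the recorded A contains parentage errors. Collecting the variation that fails to follow A into ε gives

GEBV = mean + g + ε, with h² = var(g)/[var(g) + var(ε)].

In practice, h² can drop to around 0.4. If we impose var(ε) = 0 and the noise is independent, the fitted genetic variance grows to roughly var(g)/h² while the covariance changes little. We therefore obtain about r√h², or 70% of r when h² is 0.5.

Furthermore, a wrong parent misdescribes the inheritance of both score and trait, which can make cov(e,ε) positive. Omitting that term pushes it into cov(a,g), inflating r. Both residual parameters must therefore be estimable in the model, which leads to this procedure.

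1. Remove training animals' records, retaining ungenotyped relatives and at least three pedigree generations.

2. Estimate h² separately for every equation. If it lies clearly below one, examine parentage, sample identity and imputation.

3. Fit both models together by REML, with G unstructured. Estimate var(e) and var(ε), and include cov(e,ε) whenever some animals have both observations.

4. Initialise with univariate variances and small covariances, setting var(ε) to at least 5% of GEBV variance. Impose only positive definiteness.

5. For weights, even after weaning, add maternal genetic and maternal permanent environmental effects where supported, extending G to an unstructured 3 × 3 matrix.

6. Report r and h² with standard errors.

If var(ε) converges to zero, fix it near zero and omit cov(e,ε). Otherwise, keep the free fit. The biases above are derived approximations, so compare it with the constrained fit to see their size in your data. Neither model compensates for bad records or an unsuitable equation.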